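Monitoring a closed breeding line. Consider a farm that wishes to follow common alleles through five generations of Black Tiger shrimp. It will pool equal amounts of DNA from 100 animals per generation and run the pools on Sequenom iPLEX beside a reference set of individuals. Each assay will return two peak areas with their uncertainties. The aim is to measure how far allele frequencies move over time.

The calculation begins before any ratio is taken. Reducing each area by its reported uncertainty can greatly narrow the spread of homozygotes, with almost no movement of heterozygotes. An analyst who saves the uncertainties for quality control forgoes this gain.

Let x and y be the reduced areas for A and B, obtained identically in pools and individuals. Reject weak assays, such as those where the two sum to less than 3, and then raise negative values to zero. With angles in radians, the allelic proportion is

p = atan2(y, x)/(π/2).

This proportion still needs calibration, because homozygotes may lie well inside the ends of the scale. Imagine a SNP whose reference means are 0.20 for AA, 0.50 for AB and 0.96 for BB. A heterozygote-only correction would change nothing, and a pool containing no B would be reported at 0.20. Mapping the three means to 0, 0.5 and 1 removes that error, and a pool reading 0.35 becomes 0.25.

The farm should interpolate in this way at every SNP, clamp readings beyond the homozygote means, and compare generations on the calibrated frequencies.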